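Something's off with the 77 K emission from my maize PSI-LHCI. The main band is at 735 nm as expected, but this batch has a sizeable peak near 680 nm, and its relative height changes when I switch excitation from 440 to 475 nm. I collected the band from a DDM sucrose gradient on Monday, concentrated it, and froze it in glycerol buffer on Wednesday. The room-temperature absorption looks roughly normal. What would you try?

My best bet is a little LHCII carried over from the gradient. Uncoupled antenna fluoresces so strongly that a few percent can give a sizeable peak while barely changing the absorption. Normalize both spectra at 735 nm and check which way the peak moves:

- If it is stronger with 475 nm excitation, which favors chlorophyll b, suspect LHCII. Run a second gradient with a lighter load and collect only the center of the band.
- If it is stronger with 440 nm and nearer 675 nm, suspect chlorophyll released during concentration or storage. Concentrate minimally with a 100 kDa cutoff, since DDM accumulates too.
- Detached LHCI is less likely, but also favors 475 nm. Less detergent and same-day freezing should help.

The quickest confirmation is to compare excitation spectra for emission at 680 and 735 nm. Strong 475 and 650 nm bands in the first indicate antenna, and a gel or Lhcb immunoblot will identify LHCII.

To rescue this batch, dilute out the glycerol and rerun it on 0.1 to 1 M sucrose with 0.03% DDM, at about 40,000 rpm in an SW41 overnight at 4 °C. Freeze one aliquot straight off the gradient and another after concentrating, keeping the red absorbance below 0.1 to limit reabsorption. If only the second shows the peak, skip concentration, which 77 K measurements rarely need.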